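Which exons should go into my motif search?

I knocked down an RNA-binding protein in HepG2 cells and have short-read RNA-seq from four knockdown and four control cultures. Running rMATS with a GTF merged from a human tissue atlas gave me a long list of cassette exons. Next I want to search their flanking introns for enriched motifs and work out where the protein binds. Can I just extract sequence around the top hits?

Best answer: First establish that those exons are both included and skipped in your cells. An atlas supplies isoforms HepG2 never makes, and rMATS turns them into candidate events. The same reads then yield extra hits, some genuine and some describing splices that never occur. The latter can rank highly, because a small P value says nothing about whether both forms exist. Their introns could dilute or distort your motif signal.

Build the input this way. Repeat rMATS on the existing alignments, using isoforms supported in knockdown or control. Pair events by coordinates, even if path labels are reversed, and mark the atlas-only hits. Then check both complete paths of every hit against HepG2 long reads. Without those, demand split reads on the upstream inclusion, downstream inclusion and skipping junctions individually, as the summed inclusion count can conceal a zero. Pool conditions so knockdown-specific exons survive.

Keep marked hits that pass. Record each annotation's unsupported share of significant calls as you vary the read minimum. This screen is unvalidated, so test key exons by RT-PCR and compare motifs before and after screening.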